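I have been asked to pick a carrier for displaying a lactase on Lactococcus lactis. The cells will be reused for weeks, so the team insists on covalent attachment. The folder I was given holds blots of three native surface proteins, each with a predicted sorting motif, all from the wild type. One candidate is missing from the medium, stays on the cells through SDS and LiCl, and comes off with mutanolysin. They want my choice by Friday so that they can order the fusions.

The natural move is to pick the candidate that survived both washes. But what would I see if it were merely stuck fast or trapped in the wall? The washes could miss it, and digestion would still free it. That pattern can occur even in cells without sortase. I don't know how often, so I need to test this carrier before we build on it.

I will ask for a sorting-motif mutant beside the parent, plus a target deletion to check the antibody. We will collect medium and give separate cell aliquots buffer alone, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin in 0.5 M sucrose with protease inhibitors. I will match loads by optical density times culture volume and check that the washes remove a known non-covalent binder.

If the mutation moves protein into the medium or washes, even partly, I can recommend the carrier as showing motif-dependent anchoring. If nothing moves, I need SDS-boiled purified walls or, for direct proof, mass spectrometry of the linked peptide. Friday's answer is that we have a tightly wall-associated candidate and the order should wait.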